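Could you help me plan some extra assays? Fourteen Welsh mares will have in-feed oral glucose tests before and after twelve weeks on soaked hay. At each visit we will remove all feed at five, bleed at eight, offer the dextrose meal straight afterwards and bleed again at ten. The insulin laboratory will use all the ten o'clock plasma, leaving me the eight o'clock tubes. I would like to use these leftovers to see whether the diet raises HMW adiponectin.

Your leftovers suit the question. Trouble arises when two-hour plasma stands in for a resting sample, since median HMW adiponectin across horses and ponies is some 20–50% higher by then. Your eight o'clock tubes precede the meal and follow three hours without feed at both visits, so you will be comparing resting values throughout.

Freeze the aliquots, assay each mare's pair on the same plate, and report the average within-mare change with its confidence interval. Go ahead with the schedule you have.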